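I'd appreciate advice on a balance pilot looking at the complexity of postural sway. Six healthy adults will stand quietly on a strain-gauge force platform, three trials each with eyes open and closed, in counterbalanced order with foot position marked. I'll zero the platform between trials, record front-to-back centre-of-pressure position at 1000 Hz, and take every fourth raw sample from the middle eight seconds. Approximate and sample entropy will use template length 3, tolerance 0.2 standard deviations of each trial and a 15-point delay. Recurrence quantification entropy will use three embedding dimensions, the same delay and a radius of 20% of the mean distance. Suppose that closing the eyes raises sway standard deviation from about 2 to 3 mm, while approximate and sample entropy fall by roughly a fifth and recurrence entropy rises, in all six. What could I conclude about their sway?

Your matching tolerance grows with sway, from 0.4 to 0.6 mm, while platform noise stays about constant, and taking every fourth raw sample filters none out. If noise is roughly 0.2 mm, two readings of the same position would mismatch about 16% of the time with eyes open but only 3% with eyes closed. That could lower approximate and sample entropy substantially. The recurrence radius also grows, lengthening diagonal lines and raising recurrence entropy. All six people would share this bias.

Measure the noise with a static, body-weight load, then reanalyse after low-pass filtering. For now, you can conclude that they sway more with eyes closed, but not that their sway becomes more regular.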